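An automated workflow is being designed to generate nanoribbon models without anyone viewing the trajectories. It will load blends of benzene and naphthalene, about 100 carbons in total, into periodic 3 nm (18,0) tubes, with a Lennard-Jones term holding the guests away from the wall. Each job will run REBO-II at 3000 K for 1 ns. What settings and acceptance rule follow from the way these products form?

Begin with what limits growth. Rings must shed hydrogen to fuse completely, and standard parameters leave too much attached after a nanosecond. Experience shows that hotter runs destabilize the tube, which points to adjusting the bond itself.

The C–H attraction decays with distance r as exp(−βr), so increasing β weakens it. Moving this exponent alone from 1.4344 to 1.54 Å⁻¹ reduces the isolated bond energy from about 4.5 to 3.8 eV and lets ribbons form with all hydrogen retained in the cell.

It does not follow that more is better. A small overshoot can give clumps or closed cages, for which a shortage of edge-capping hydrogen is one unconfirmed explanation. The workflow therefore needs small corrections in both directions.

Next, both ribbons and cages contain hexagons, so acceptance requires a shape measure. Fit a plane to the N guest atoms and compute D = Σ|dᵢ|/N, where dᵢ is each atom's distance from it.

Launch at 1.54 and accept hexagon-rich products with small D. Resubmit hydrogen-rich fragments at 0.01 higher, and clumped or curled products at 0.01 lower.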